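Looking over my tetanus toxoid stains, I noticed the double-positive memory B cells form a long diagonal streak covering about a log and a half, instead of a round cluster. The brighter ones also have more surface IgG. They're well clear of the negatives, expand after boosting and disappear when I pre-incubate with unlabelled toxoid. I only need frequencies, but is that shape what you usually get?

Yes, that's the usual shape, and it's what a good dual-colour antigen stain should look like. Both probes bind the same receptors, so a cell with more BCR picks up more of each colour and sits further up the diagonal. Surface BCR levels vary widely between memory cells, and a polyclonal response adds a range of affinities, so a log and a half is unremarkable. The correlation with surface IgG fits that explanation.

Nonspecific binding can produce a diagonal too, but you already have the evidence that matters. Your cells are well separated from the negatives, expand after boosting and are competed away by unlabelled toxoid. I wouldn't change the stain.

For frequencies, draw one gate around the whole streak, including the dimmer end, because taking only the bright tip would undercount cells with less BCR. Use the blocked sample to set the lower boundary, leave out the single-colour positives along the axes, and apply the same gate to all visits from a donor. Report against a consistent denominator, such as IgG+ or class-switched memory B cells, and keep the raw event counts alongside. Counting error is about 10% with 100 positive events and about 20% with 25, so baseline samples are the ones that benefit most from acquiring the whole tube.

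If any samples were taken about a week after boosting, gate out the CD38-high, CD20-low plasmablasts so that they don't inflate the memory count. Running an aliquot of the same boosted donor in each batch will also show up any drift when you change probe lots.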